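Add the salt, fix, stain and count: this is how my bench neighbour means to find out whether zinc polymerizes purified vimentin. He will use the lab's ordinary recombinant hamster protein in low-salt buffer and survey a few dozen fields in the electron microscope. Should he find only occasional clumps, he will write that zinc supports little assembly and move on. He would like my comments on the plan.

He is likely to see those clumps, but they will not justify his sentence. With zinc, this protein yields scarce, heterogeneous material on fixed negative-stain grids. It nevertheless associates reversibly in solution and forms long, thick fibres on a glass slide. Surveying more fields would only document the sparse grid more thoroughly.

The essential change is to run the reaction on the slide and observe it without washing. He should combine 5 µL of 10 µM vimentin with 5 µL of 5 mM ZnCl2, mix with the tip and lower a coverslip. After 15 minutes at room temperature, differential interference contrast shows the fibres, though not their internal packing.

For evidence independent of the glass, he should give another portion 500 µM ZnCl2 for an hour, centrifuge it at 100,000 g for 30 minutes at 4 °C, and compare pellet and supernatant. That measures association, whether as filaments or aggregates.

I recommend that he write his zinc conclusion from these two assays and save his grids for NaCl or MgCl2 reactions.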